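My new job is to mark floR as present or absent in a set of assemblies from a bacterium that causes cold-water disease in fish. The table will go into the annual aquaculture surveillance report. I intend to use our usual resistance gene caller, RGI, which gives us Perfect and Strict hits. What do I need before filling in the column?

First I should run a known carrier of the *Flavobacterium psychrophilum* floR variant through our settings. That full-length protein is about 99% identical to the reference, yet online RGI of 2023–2024 calls it Loose because it narrowly misses the bitscore cutoff. Without nudging, Perfect and Strict output drops it.

If our settings miss the carrier, I'll try including Loose hits, keeping those with high identity over most of the reference, and comparing them with ResFinder's matches, imperfect ones included. I'll leave the negatives blank until that control is done.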